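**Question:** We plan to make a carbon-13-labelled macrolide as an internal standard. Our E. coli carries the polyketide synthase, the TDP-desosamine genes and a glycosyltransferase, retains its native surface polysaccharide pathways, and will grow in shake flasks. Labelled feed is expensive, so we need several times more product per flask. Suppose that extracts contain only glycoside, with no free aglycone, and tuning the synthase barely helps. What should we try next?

**Best answer:** You have attached a new pathway to a supply that the host already uses. Wherever several consumers share something limited, the newcomer can look feeble simply because the residents take most of it. Cell biologists see something similar with a mutant of the protein LC3, which can fail to gather on membranes in normal cells yet gathers there in cells lacking lipid-linked LC3, possibly because its rival is gone.

Your shared supply is TDP-4-keto-6-deoxy-D-glucose, which feeds both desosamine and the host's surface sugars. You might expect a shortage to leave aglycone behind. In this system, however, adding the sugar genes can cut total polyketide output dozens of times over while conversion stays complete. Nobody knows why, but it means that clean extracts could keep you working on the wrong pathway.

Using unlabelled feed, grow your producer beside a matched strain without the sugar genes. Divide its molar glycoside plus aglycone by that strain's molar aglycone. If the ratio is far below one, inactivate rmlC, wecDE and vioAB where present, keeping rmlA and rmlB, which make the precursor. A tenfold gain is possible even with no aglycone to spare. Confirm yours by absolute titre in biological triplicate before buying the label.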